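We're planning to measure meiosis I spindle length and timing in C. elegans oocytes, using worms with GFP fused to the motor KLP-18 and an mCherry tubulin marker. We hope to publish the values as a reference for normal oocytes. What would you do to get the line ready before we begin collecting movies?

Most people would check brood size and embryonic mitosis, but neither measures meiotic spindles. In fission yeast, the tagged motor Pkl1-3×GFP leaves growth, spore counts and mitotic spindle dynamics looking normal while prolonging meiosis I metaphase and shortening its spindle. Should your fusion do anything comparable, your reference values would be wrong.

Film about 20 oocytes each with tagged and untagged KLP-18, using identical mounting medium and tubulin marker. Compare spindle length and duration through assembly, metaphase and anaphase separately. If they differ, test another tag or publish only the matching phases.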